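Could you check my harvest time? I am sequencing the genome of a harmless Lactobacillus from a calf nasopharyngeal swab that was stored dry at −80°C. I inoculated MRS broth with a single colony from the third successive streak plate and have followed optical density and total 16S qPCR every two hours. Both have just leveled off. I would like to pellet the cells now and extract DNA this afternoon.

Your inoculum was one repeatedly purified colony, so the broth holds one organism. Total growth misleads when a whole swab goes into broth, because abundant species can level off hours before a scarce target peaks. That situation calls for a separate qPCR curve for each species in known-positive samples. Here, the total curve already is your organism's curve, and it also shows that the medium suits it. Harvest now as planned. Pellet the cells, extract with a lysis step suited to Gram-positive bacteria, and check DNA yield and integrity before preparing the library.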